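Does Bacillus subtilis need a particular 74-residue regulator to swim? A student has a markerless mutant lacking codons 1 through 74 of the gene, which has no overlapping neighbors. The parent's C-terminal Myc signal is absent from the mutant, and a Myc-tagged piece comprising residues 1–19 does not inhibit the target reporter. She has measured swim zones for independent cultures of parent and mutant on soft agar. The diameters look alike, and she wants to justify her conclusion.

A hasty verdict of "dispensable" would be wrong if the mutant still made an active part of the regulator. We can derive when that is possible by following what each measurement detects.

1. A ribosome translates from a start codon to a stop. A premature stop at codon N therefore leaves a peptide of N − 1 residues, and downstream in-frame starts may supply other products.

2. A blot against a C-terminal tag detects only products that include the tag. The upstream peptide gives no band, whether it is active or not.

3. Tagging that peptide creates a different molecule. Ten extra residues enlarge a twenty-residue chain by half and can inactivate it. Support for this is narrow, but it means an inactive fusion cannot establish that a nonsense allele is null.

4. Such an allele must therefore be assayed untagged, beside wild type, an empty control and an allele making no peptide. With normalized reporter signals, the intact protein's effect is null − wild type, and the mutant's effect is null − mutant. The fraction retained is (null − mutant)/(null − wild type), which is near zero for loss and near one for retention.

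5. Now apply the first step to this strain. All 74 codons are gone, so it can make neither an upstream peptide nor a restart product. It already is the null in the formula. The Myc-tagged piece has no bearing on its status, and no further allele is needed.

6. The ordinary comparison follows. Average replicate plates within each culture, subtract the parent's mean diameter from the mutant's, and calculate a confidence interval using cultures as the replicates.

If the interval rules out a reduction large enough to matter, the student can conclude that the regulator is dispensable for swimming in this medium at this temperature.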